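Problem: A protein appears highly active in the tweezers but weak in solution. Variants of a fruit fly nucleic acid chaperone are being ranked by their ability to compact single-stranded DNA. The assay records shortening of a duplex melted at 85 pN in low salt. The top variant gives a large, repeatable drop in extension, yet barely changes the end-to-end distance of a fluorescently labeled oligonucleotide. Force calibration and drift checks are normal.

Likely cause: Such drops can arise when protein catches the peeled strand, which generally stays attached after melting, and couples it to the strand under tension. Each then carries half the force and extends less. The ranking may therefore reflect bridging ability.

Check: Fit an extensible freely jointed chain to bare single-stranded DNA in the assay buffer. Subtract its extension at 42.5 pN from that at 85 pN. Expect roughly 0.05 nm/nt, which is the shortening from complete coupling alone. A drop near this value points to coupling, and a smaller one does not exclude it.

Remedy: Overstretch a construct with two nicks in the same strand so that the segment between them leaves. Confirm single-strand elasticity, then retest every variant at the original force and in the original buffer, checking occupancy from binding and washout rates. Shortening that is lost at comparable occupancy depended on the complement. Rank compaction on the new substrate, including lower forces.

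Limits: These checks support bridging only indirectly, and some proteins will not bridge. The calculation does not apply if higher salt produces base-paired S-DNA.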